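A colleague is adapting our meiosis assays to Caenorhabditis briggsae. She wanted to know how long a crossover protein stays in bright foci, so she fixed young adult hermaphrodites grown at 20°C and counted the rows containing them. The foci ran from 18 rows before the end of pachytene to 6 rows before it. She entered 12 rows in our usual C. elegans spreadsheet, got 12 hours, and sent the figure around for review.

The row counts are usable, but the duration needs more work. The spreadsheet assumes one row per hour, a figure from nucleotide labeling that averages movement from meiotic entry onward. Even in C. elegans, it fails in this part of the gonad. Nuclei there leave the transition zone at about 1.2 rows per hour, then slow to 0.79 with 20 rows of pachytene remaining and 0.57 with 12 remaining. Her path would take 6 ÷ 0.79 + 6 ÷ 0.57, or about 18 hours, which is 1.5 times her answer.

Those rates rest on small samples from one C. elegans background, so she should measure her own for C. briggsae.

1. Obtain a line expressing Dendra2-tagged histone H2B in the germline, and match the age and temperature of the fixed animals.
2. Count positions back from the end of pachytene, checking that the narrowing to two nuclei marks it in this species too.
3. Photoconvert a band about three rows wide with 405 nm light, centered on row 18 in some worms and row 12 in others. Separate segments are needed because the red signal can only be counted on for 10 to 12 hours. EdU is a poor substitute, as the labeled population spreads out before late pachytene.
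4. Return the worms to their usual plates and image about 10 hours later, or sooner if a band would travel well beyond its segment.
5. Divide the displacement of each band's center by the elapsed time. Use at least five gonads per region and repeat with independent cultures.
6. Divide the rows in each segment by its measured rate and add the times. No depletion lag applies, because nothing was depleted.
7. Before naming stages, count pachytene rows at the ages when the journey begins and ends, and report fractional positions using both lengths.

Until then, the figure should show the span in rows.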